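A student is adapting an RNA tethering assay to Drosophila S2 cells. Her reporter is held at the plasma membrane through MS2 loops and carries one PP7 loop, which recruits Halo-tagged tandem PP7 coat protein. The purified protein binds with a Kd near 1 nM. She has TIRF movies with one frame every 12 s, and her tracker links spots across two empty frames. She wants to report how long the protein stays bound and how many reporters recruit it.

The 12 s interval stands out, because it is probably longer than a whole binding event.

**1. Why is her tracker likely to mislead her?**

Despite its tight affinity, this protein stays on one loop for only about 3.6 s in human U2OS cells, and the loop keeps being refilled. Her frames would miss most such visits, and linking across gaps would join different molecules into one long stay. The value in fly cells needs its own measurement.

**2. How should she measure that value?**

She should label with about 1 nM Halo ligand, take 100 ms exposures roughly every 0.3 s, and fit the on times with minimal bridging, allowing for missed and truncated events. Disappearance means dissociation if the RNA stays visible, dwell barely changes with laser power, and a weaker loop shortens it.

**3. How should she count recruiting reporters?**

She should make separate movies with about 100 nM ligand, imaging every 2 s for 5 min. Any mRNA with at least one colocalisation of 8 s or longer counts, even if it is usually empty.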